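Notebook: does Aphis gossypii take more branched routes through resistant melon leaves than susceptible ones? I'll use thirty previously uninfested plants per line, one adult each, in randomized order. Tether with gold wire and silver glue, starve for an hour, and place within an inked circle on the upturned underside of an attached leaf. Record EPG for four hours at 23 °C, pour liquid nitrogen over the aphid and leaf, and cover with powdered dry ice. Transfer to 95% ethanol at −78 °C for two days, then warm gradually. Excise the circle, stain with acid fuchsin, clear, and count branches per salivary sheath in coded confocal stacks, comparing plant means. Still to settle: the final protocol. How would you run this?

To count branches fairly, you need the sheaths to survive processing and to be recovered equally well from both lines. Preservation looks sound. Sheath saliva gels soon after secretion, rapid freezing stops further probing, and cold ethanol followed by gradual warming should retain the proteinaceous tracks for acid fuchsin staining. Ice may damage fine cell structure, but it is unlikely to create convincing branches. Losing the aphid during transfer matters little, since the sheaths remain in the leaf.

Previously uninfested plants exclude old tracks, and tethering, starvation and leaf inversion apply equally to both lines. Resistant leaves may provoke more probes, but counting per sheath avoids confusing that with more branching. They may also provoke shorter probes, which your EPG records will help you interpret.

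The weaker step is finding the circle again. You excise it only after two days in 95% ethanol and subsequent warming, and most marker and ballpoint inks dissolve in ethanol. Liquid nitrogen can also crack a thin melon leaf, leaving pale, unmarked fragments. You could have excellent recordings and well-preserved sheaths, yet cut out the wrong tissue or only part of the probed area. Partial recovery could bias the comparison if restless aphids on resistant plants leave more tracks near the boundary, and coding the stacks would not reveal what had been left behind.

I would run the protocol with one change: cut out the circle with a generous margin while the leaf is still frozen on dry ice and the ink is visible, using a prechilled blade, and transfer that piece and any fragments of it to their own vial of cold ethanol. I am fairly confident that ordinary ink risks being lost, although this depends on your pen, and that the remaining steps can stand as written.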